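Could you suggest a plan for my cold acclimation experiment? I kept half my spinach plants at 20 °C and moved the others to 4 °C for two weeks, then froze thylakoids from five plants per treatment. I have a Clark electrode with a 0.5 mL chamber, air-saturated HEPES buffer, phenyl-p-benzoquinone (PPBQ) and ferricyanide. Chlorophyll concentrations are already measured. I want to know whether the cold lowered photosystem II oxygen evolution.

Your air-saturated buffer is suitable, and the standard assay will answer the question.

Cold comparisons do go wrong with pine thylakoids, which consume oxygen in the light even when PSII acceptors are present. That uptake grows with cold acclimation and masquerades as lost activity, so pine assays need nitrogen purging before and just after sample addition. Your plants are spinach, however, where purging makes little difference. Flowering plants also lack the flavodiiron proteins suspected of causing the conifer uptake. I would proceed in the ordinary way.

1. Calibrate the electrode at your assay temperature, using air-saturated water and a zero-oxygen standard. Hold that temperature for both treatments, whatever the plants were grown at.
2. Put 0.5 mL of buffer in the chamber. A workable recipe is 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, with 250 µM PPBQ and 500 µM ferricyanide. Your membranes will leak protons after freezing and thawing, so leave out the uncoupler.
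3. Thaw each aliquot on ice in dim light shortly before use. Add the same amount of chlorophyll each time, choosing an amount that gives a clear, straight initial rise.
4. Seal the chamber without bubbles, stir steadily, and record the drift in darkness.
5. Give 60 seconds of saturating light. Alternate warm and cold samples through the session so that electrode drift does not favor either group.
6. Fit the initial linear portion and subtract the dark slope. Calculate µmol O₂/mg chlorophyll/h as corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).
7. Average repeat runs within each plant, then compare the five cold plants with the five controls. Report the difference with its confidence interval.

If the cold group is reliably lower, you can read that as reduced PSII oxygen-evolving activity per unit chlorophyll.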